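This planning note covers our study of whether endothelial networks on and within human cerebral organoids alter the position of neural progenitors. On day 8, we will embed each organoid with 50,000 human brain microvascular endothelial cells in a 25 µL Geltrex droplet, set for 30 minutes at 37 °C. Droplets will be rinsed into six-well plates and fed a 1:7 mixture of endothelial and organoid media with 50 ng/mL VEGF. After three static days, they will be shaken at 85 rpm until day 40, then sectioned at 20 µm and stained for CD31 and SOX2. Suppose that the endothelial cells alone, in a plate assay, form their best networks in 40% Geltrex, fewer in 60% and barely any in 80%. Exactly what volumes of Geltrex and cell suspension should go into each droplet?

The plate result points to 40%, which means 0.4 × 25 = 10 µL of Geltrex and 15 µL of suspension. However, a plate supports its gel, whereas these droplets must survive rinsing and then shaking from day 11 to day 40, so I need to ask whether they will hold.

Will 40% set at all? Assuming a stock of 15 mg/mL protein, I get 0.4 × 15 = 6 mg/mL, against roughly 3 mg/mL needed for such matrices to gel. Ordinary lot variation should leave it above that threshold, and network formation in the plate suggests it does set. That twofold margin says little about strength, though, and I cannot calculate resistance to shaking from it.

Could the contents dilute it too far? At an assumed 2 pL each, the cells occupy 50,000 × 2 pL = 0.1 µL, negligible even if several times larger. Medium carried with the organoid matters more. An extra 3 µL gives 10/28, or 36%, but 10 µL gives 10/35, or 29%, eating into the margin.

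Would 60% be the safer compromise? Only if I really have to trade networks against strength, so I should ask what the gel is for. In the plate it is the cells' only home. Here it has to carry them through rinsing and shaking until it wears away and they meet the growing organoid. Poor networks in gel alone need not mean poor networks on tissue, whereas a torn droplet may lose the cells altogether.

That pushes me towards a firmer mixture, but no calculation gives me the threshold, which rests on a limited set of experimental results. Even 60% droplets can fall apart when collected or shaken. At 80% they generally hold, and the cells still build networks on the organoid as the gel degrades. Nearly undiluted gel gives sparser, discontinuous vessels.

I would use 20 µL of cold Geltrex and 5 µL of suspension containing the 50,000 cells, which is 20/25, or 80%. Beforehand, I would take a few spare organoids at 80% and neighbouring concentrations through the real transfers and shaking, counting surviving droplets and staining for CD31. I am moderately confident, because there is little evidence on how the threshold varies between lots.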